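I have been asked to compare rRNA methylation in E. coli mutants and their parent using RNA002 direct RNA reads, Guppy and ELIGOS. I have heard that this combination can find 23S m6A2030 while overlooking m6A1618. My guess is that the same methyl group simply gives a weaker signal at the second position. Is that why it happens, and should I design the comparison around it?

My guess is the likely explanation, but I can't rule out that the sequenced molecules carry less methylation there. The miss itself does occur in one wild-type strain at least, at 37°C and after brief heat stress. The three rRNA m5C sites and 16S m4Cm1402 go uncalled too. Other labs' results are mixed, so I need to find out what my own parent shows. That check works whatever the cause.

I will process the parent exactly like the mutants and start with every missing call marked undetermined. At each site, the mutant needs at least 20 reads. I will downsample every parental replicate to that depth and run each separately against unmodified in vitro transcripts. Then I will look 10 nucleotides either way, because signals can be displaced or come from an adjacent modification. Only if every replicate gives a call that no neighbour explains does absence in the mutant become a candidate loss.

For candidate or undetermined m6A sites, I will use SELECT qPCR on 100 ng of total RNA, normalised to a nearby unmodified A. Methylated means at least one cycle later than unmodified or knockout RNA. It detects both sites, with little margin at A1618. Its ability to show partial loss hasn't been established, and a parent-like nanopore error rate won't exclude that either.

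For m5C, I will use CHEUI, requiring a stoichiometry difference of at least 0.1, an adjusted P of at most 0.05, and a probability of at least 0.9999 in native RNA and below 0.999 in the control. That recovers C967 and C1962, while C1407 and m4Cm1402 need looser cutoffs. It also flags other modified cytidines and neighbouring bases, so it can't name the chemistry.

So yes, I will plan around the miss, and the parental replicates go into the first sequencing batch.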